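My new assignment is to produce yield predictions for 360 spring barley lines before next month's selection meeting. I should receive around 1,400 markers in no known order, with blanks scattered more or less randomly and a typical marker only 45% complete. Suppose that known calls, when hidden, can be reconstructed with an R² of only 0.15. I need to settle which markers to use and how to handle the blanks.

That score would tempt me to fall back on means, but it measures individual calls, and my job is ranking yield. Multivariate imputation does most for prediction in very incomplete panels, exactly where reconstruction looks worst. I cannot promise a large gain for this barley, but low R² is no reason to give it up. Retreating to a hundred or so clean markers would nearly always do worse too, so my cutoff will be 70% missing.

I will set the yields aside and put means in the blanks as starting values. Beginning with the fullest marker and ending with the emptiest, I will train a 100-tree random forest regression on each one's real calls, using the rest as predictors, and insert the trees' average without rounding. After every sweep I need sum((new − old)²)/sum(new²). Once it goes up I keep the preceding sweep, and ten sweeps is the limit.

This could take days. Expectation maximization is far quicker and usually predicts about as well, but I have a month. I am going with the forest.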